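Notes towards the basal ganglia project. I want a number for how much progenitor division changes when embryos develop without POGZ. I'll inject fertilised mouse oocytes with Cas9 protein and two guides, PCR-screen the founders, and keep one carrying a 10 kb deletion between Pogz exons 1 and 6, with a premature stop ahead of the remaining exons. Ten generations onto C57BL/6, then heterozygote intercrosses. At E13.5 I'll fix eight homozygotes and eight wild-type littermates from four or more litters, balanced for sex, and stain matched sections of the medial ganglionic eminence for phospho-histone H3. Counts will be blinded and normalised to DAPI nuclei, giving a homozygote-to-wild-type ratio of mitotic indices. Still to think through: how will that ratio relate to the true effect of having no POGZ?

The ratio measures complete loss only if the allele is effectively null. The remaining exons could be transcribed, and downstream initiation or altered splicing might yield a shortened protein. To hide much of the phenotype, however, that product would need to be both reasonably abundant and functional, despite a 10 kb deletion and a premature stop. Such rescue is a greater concern with small indels than with removal of several exons. Residual RNA alone would not indicate it, and a blot with a C-terminal antibody would be a simple confirmation.

Founder mosaicism and off-target edits are smaller concerns. Germline transmission isolates one allele, ten backcrosses remove nearly all unlinked changes, and littermates share the remaining background. A tightly linked mutation that also alters progenitor division is improbable.

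Loss of POGZ can be lethal before birth, so the homozygotes collected might be the mildest survivors. Appreciable bias would require substantial loss before E13.5, a stage early enough that most should still be recoverable. Genotype frequencies and resorptions in the same litters will show any shortfall.

The ratio should therefore be a fair estimate, within sampling error, of how developing without POGZ changes the mitotic index of the E13.5 medial ganglionic eminence, with no particular reason to expect dilution towards one. It describes the fraction of cells in mitosis, which depends on progenitor abundance and mitotic duration as well as division frequency, and should be reported in those terms.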